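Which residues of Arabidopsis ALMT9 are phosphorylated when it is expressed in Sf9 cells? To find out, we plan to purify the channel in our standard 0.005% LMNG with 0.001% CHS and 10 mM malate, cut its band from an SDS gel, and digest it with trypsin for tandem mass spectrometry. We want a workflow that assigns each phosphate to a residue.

Start from the source of the signal. A kinase attaches phosphate covalently in the cell, adding about 79.966 Da. Digestion turns that into a mass shift on a peptide, and fragment ions on either side of the modified residue locate it. The preparation must therefore preserve the phosphate and supply enough clean peptides.

Cholesteryl hemisuccinate (CHS) becomes a concern when the signal comes from the folded pore. In cryo-EM of ALMT9 in detergent, its succinate occupies malate sites, which is a reason to purify without it for that work. Here the channel is denatured and digested before measurement. Whatever sat noncovalently in the pore has no bearing on peptide masses, and the gel and its washes remove the detergent mixture.

The ordinary workflow follows. Keep the LMNG/CHS buffer, and add phosphatase inhibitors from lysis onward. Reduce, alkylate and digest the band, then desalt the peptides and enrich for phosphopeptides. Search the spectra with variable phosphorylation on serine, threonine and tyrosine, and report the sites whose fragment ions fix their position.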